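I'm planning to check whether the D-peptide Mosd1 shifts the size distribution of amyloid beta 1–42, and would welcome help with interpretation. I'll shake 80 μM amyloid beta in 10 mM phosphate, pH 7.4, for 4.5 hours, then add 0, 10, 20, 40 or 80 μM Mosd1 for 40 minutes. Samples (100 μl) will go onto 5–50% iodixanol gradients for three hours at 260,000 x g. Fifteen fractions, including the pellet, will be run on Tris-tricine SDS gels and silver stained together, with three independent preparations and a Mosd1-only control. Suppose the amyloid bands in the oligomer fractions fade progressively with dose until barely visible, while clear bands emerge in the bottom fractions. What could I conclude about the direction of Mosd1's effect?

The step I'd examine first is the silver stain, since it saturates and its response varies with the protein and development time. However, you are comparing the same peptide across gels stained together. To invent your pattern, the stain would have to progressively hide amyloid beta in the middle fractions while revealing it in the bottom ones. Nonlinearity can exaggerate or compress a change, but it won't plausibly do that. SDS should also dissociate most Mosd1 from amyloid beta before staining, and your Mosd1-only control shows whether the peptide itself gives a confusing band.

Next, the tubes and sample buffer could make material disappear, through adsorption to plastic or incomplete dissolution of aggregates. Either could matter if fading were your only observation. But neither explains new bands at the bottom, and poorly dissolved aggregates would make you underestimate that gain.

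Finally, iodixanol and three hours of dilution during the spin could disturb fragile assemblies. Iodixanol is nonionic and fairly gentle, though, and every dose meets the same gradient. Simple dissociation would leave material nearer the top. Bound Mosd1 adds some mass, but decorating an unchanged oligomer is unlikely to carry it from the middle fractions to the bottom, which points to assembly into much larger particles.

You could therefore conclude that Mosd1 dose-dependently depletes the oligomer fractions and shifts amyloid beta toward larger, faster-sedimenting aggregates under these conditions. That is the opposite direction from breaking oligomers down to monomer, which would strengthen the top fractions. Report it as a qualitative redistribution, since a percentage loss would need something like RP-HPLC of the fractions. The gradient alone won't tell you whether the large material is fibrillar or amorphous, or whether it is less toxic.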